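Splicing reporters are meant to reveal whether a short sequence changes where RNA gets cut and joined. I've been reading that the "neutral" insert used for comparison can contain an overlooked motif that suppresses a splice site. Real suppressors then score as inactive, and inert inserts score as enhancers.

What I take from this is that an active reference displaces every result by its own effect, even giving harmless samples an apparent effect in the opposite direction. That bears on my next job.

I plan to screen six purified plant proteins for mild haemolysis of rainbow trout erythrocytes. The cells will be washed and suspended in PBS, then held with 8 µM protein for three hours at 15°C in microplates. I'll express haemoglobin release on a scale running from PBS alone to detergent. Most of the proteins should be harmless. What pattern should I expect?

All six scores hang on one reference, so any lysis peculiar to it will pull them all down. PBS could be my suppressing insert. Washed red cells can lyse in protein-free buffer, and added protein can protect them, probably by coating surfaces and membranes. If that holds here, harmless proteins should score below zero and mildly lytic ones near zero. I'd be tempted to call the first group special stabilisers and the second inert. With cold fish cells, though, this remains a suspicion.

I won't take a tie with PBS as evidence of no haemolysis. I'll add 8 µM bovine serum albumin (BSA) in the same buffer, with a mass match for any protein of very different size. PBS reading above BSA would confirm the displaced baseline. I'll score everything from BSA to detergent, and check small positives with a dose series and a second inert protein.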